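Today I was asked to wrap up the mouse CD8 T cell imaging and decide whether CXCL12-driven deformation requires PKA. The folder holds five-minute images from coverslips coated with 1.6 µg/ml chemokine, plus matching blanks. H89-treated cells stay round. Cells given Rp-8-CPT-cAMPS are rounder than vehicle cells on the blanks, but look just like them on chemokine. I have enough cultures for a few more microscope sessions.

First I'll titrate the coating down to 0.4 or 0.5 µg/ml without touching the Rp concentration. The blanks suggest that the drug gets in. Since it competes with cAMP, a strong stimulus could swamp it, and dismissing H89 as nonspecific would give me a false negative. I can't assume that Gi keeps cAMP low, either. CXCL12 lifts it rapidly in CEM cells, with calcium partly responsible.

I need a weaker coating on which vehicle cells still plainly deform. I'll compute roundness, 4 × area/(π × major axis²), subtract each treatment's blank and look for a smaller shift with Rp.

The next session goes to cell-permeant Ht31 and its inactive control, 20 µM for an hour, on the original coating. Extra cAMP cannot outcompete that anchoring inhibitor.

Last come cAMP and PKA biosensors, sampled every ten seconds after soluble ligand. I'm borrowing an inference from one human line, and if cAMP doesn't rise in mouse cells, it fails. I'll write "PKA contributes," giving both doses, only if activation precedes deformation and both inhibitor tests agree.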